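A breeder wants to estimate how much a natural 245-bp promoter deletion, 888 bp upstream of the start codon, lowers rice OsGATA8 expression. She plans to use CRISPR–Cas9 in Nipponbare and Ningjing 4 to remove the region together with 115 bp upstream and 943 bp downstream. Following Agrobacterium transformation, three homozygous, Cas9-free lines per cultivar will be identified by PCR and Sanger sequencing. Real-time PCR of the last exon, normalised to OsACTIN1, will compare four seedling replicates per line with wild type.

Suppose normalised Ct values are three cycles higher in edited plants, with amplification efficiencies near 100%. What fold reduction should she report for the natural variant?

At near-perfect efficiency, a three-cycle increase in normalised Ct means eightfold less transcript. The question is which allele that number describes.

Deletion analysis of a regulatory element relies on leaving the machinery for basal transcription intact. Taking generous flanks can be tolerable for an enhancer many kilobases from its gene, but this element is less than a kilobase from the coding sequence. The planned edit removes 115 + 245 + 943 = 1,303 bp. If the natural deletion's nearer edge is 888 bp upstream of the start codon, the edit extends about 55 bp into the gene. If 888 bp marks its farther edge, the edit extends about 300 bp in. Either way, it removes the proximal promoter, the expected transcription start site, the 5′ untranslated region and the start codon. The natural variant retains all of these.

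This difference is easily large enough to explain the whole result. Losing a core promoter can reduce expression eightfold or far more, even if the 245-bp segment has no effect at all. The last-exon amplicon survives the edit, so it can still detect residual RNA from cryptic starts or read-through, whose stability may also differ. Detectable signal therefore does not show that the normal promoter is working. Agreement among lines and cultivars would not help, because they all share the same oversized deletion.

She should report no fold reduction for the natural variant from these plants. The eightfold reduction, to about 12.5% of wild type, belongs to a 1,303-bp promoter and start-codon deletion that is probably a null allele. To estimate the natural effect, she should recreate just the 245-bp deletion, using closely placed guides or prime editing, and repeat the comparison. Reporter constructs differing only by that segment would give a quicker provisional estimate.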